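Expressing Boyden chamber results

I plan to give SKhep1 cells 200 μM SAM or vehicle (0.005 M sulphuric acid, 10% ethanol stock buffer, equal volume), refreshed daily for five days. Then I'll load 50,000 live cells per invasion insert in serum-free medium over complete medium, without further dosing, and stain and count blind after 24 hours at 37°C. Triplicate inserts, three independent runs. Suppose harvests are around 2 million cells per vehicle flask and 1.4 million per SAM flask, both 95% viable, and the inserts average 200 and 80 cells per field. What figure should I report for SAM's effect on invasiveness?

My starting figure is 80 divided by 200, or 40% of control. SAM also reduces the harvest, though, so I want to know how much of that difference could simply be slower growth.

The harvest ratio is 0.7, but it accumulated over five days, and loading 50,000 live cells per insert resets it. Only growth during the 24-hour assay matters. If the deficit built up evenly and persists after dosing stops, the daily ratio is the fifth root of 0.7, roughly 0.93. That would move relative invasion from 40% to about 43%, and serum-free loading probably makes the correction smaller. For growth to explain everything, controls would have to outmultiply treated cells 2.5-fold in one day, against the roughly 1.07-fold that the flasks suggest. Equal viability of 95% also gives me no reason to expect the massive selective death that would be needed. Dividing by 0.7 would correct for a difference that equal loading has already removed.

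Could the inserts be saturating? Assuming a usual membrane of about 30 square millimetres and a field of roughly 0.25 to 1 square millimetre, I get about 6,000 to 24,000 invaded control cells. That leaves the supply unexhausted, and any crowding would tend to understate the difference. The serum gradient fades similarly in both arms, and recovery after SAM withdrawal would also tend to shrink the effect.

I would report that five days of pretreatment with 200 μM SAM reduced invasion by about 60%, to 40% of vehicle (80 versus 200 cells per field), with equal numbers of live cells loaded. I would calculate the ratio within each run and give the mean and spread across the three runs. The 30% lower cell yield should be reported separately, without normalising the invasion counts to it.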